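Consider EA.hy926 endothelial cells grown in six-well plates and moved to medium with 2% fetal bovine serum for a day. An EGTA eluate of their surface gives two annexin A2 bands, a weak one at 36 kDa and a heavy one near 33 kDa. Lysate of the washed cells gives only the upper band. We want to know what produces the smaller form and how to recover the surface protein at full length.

The telling detail is the serum. Even at 2%, it may supply enough chymotrypsin-like activity to clip annexin A2, alongside the plasmin whose formation annexin A2 promotes.

As a simple model, let these activities cut at first-order rates c and p. After time t on the surface, the intact fraction is exp[−(c + p)t]. Their likely sites are about five residues apart, or roughly 0.5 kDa, so both products merge into one band.

Blocking plasmin leaves exp(−ct), which is hardly an improvement when c dominates. Blocking the other activity leaves exp(−pt), so plasmin cuts the protein that was spared. The intact fraction approaches one only when both rates approach zero. The procedure follows from this.

1. Inhibitors cannot repair old fragments, so strip cells with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. Keep a parallel set unstripped, since plasmin's share is more evident after stripping.
2. From the start, give each set no inhibitor, 30 µM chymostatin, 0.66 µM α2-antiplasmin, or both, for 24 hours. Add chymostatin fresh because it decays in water.
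3. Elute with EGTA and resolve 30–36 kDa well beside stripped-cell lysate. Use a C-terminal antibody, because the cuts remove the N-terminus.
4. Read position and sharpness as well as intensity. Removing one product can sharpen or shift the band, and chymostatin alone may reveal another near 31 kDa. The pair should leave very little below 36 kDa.
5. Test serum and supplement with a chromogenic chymotrypsin substrate, counting even low activity as relevant.
6. Plasmin inhibition can increase release of membrane-bound annexin A2, so clear the medium at 2,000×g for 5 minutes, pellet at 17,000×g for 30 minutes, and blot the pellet.

The sites are inferred, the enzyme is unidentified, and its serum origin is unproven. Support comes from qualitative blots of one line, so repeat the comparison whenever cells, serum lot or medium change.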